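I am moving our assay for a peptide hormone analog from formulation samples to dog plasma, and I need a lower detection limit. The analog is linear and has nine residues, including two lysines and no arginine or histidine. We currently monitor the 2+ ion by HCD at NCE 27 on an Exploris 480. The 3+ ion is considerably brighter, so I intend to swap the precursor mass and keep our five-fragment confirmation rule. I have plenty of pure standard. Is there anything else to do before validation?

Retune the energy when you switch, and expect it to land near 16. Your two lysines can hold the protons of the 2+ ion. At 3+, the charge exceeds the number of Arg, Lys and His residues, and the remaining proton likely drives fragmentation with little help. Carrying over 27 could waste the brighter signal.

Even 21 or 22 may be too high. Your confirmation rule does not call for a middle value, since a handful of diagnostic ions can flourish at about half the standard setting of 30. Evidence for a ten-unit step between charge states is limited, so let your standard decide.

Infuse it and collect five scans at each even NCE between 4 and 42 for both ions, shuffling the order. From the averaged spectra, retain sequence fragments spanning three or more residues. Choose the setting with the largest absolute signal for the fifth-ranked fragment, even if much precursor survives, and make sure the curve drops on each side. Finally, confirm by LC-MS that 3+ still dominates, and acquire new reference spectra at the selected energy.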